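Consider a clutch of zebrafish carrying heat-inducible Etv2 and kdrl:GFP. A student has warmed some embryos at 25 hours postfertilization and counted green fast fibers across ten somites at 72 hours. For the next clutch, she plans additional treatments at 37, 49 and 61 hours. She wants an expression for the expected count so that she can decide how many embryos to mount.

With M fibers and response probability p, n independent attempts would give M[1 − (1 − p)^n]. This assumes that fibers remain responsive and that responders are never lost. Both assumptions fail.

A counted fiber must first be recruited, which happens at about 22 to 30 hours. Only her first pulse qualifies, so recruitment stays at Mp.

It must then remain alive and green. Calling that probability S(n) gives N(n) = MpS(n).

This last term dominates. Etv2 is naturally transient, but its induced transcript lasts beyond 12 hours, making her schedule nearly continuous. Expect a robust N(1) and an N(4) near zero, although kdrl is an Etv2 target.

She should therefore budget from her single-pulse counts. Because the evidence is qualitative, she should estimate relative retention as N(n)/N(1) using one, two and four pulses, matched starting and imaging ages, and equally heated noncarriers. Separating death from reporter loss requires cell tracking and apoptosis staining.

S does not transfer between systems. Human cultures can convert under days of continuous ETV2, so there she should also test that regimen, with and without withdrawal.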